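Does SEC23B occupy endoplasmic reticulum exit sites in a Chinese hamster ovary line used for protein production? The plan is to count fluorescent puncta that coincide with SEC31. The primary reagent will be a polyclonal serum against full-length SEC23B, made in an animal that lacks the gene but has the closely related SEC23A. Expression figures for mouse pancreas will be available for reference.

Counting coincident puncta is standard, yet it cannot tell apart two proteins that share exit sites. Consider how a punctum gets its brightness.

In normal cells, its intensity above background is W = T + P, with T from SEC23B and P from anything else bound, potentially SEC23A. The donor's own SEC23A doesn't ensure that P is zero: knockout-raised GGA3 serum recognizes the host's paralog GGA1 on denaturing blots. Whether SEC23 staining behaves likewise has to be measured.

The target's share, T/(T + P), depends on abundance, which mouse pancreas cannot predict for hamster cells. So immunoblot your line for both paralogs alongside target-rich tissue and purified standards.

One equation still leaves two unknowns. Identically stained SEC23B-null cells provide another, N = P′. Then W − N = T + (P − P′), which gives T only when the other contribution stays constant. Hence you must also verify unchanged SEC23A by blot.

Assign the puncta to SEC23B only if they vanish under that condition. Otherwise, describe serum-labeled exit sites that may reflect SEC23A.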